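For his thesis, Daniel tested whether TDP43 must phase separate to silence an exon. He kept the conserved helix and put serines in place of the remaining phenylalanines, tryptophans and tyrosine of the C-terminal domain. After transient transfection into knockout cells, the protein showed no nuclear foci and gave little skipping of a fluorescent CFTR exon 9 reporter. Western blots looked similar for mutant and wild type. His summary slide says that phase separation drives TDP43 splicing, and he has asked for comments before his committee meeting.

Repeat the rescue with only the phenylalanines of the C-terminal disordered segments changed to serine, and hold the claim until then. Keep the tryptophans, tyrosine and helix. This variant is expected to lose condensation while retaining most of its splicing activity.

Daniel's construct damages two things at once. The pair of tryptophans flanking the helix supports exon skipping, and an intact helix does not make up for their absence. Droplets can form without that pair, so his mutant's poor splicing need not come from its missing foci.

The revised work should proceed in this order.

1. Build the phenylalanine mutant and a separate mutant of the two tryptophans. Foci with weak splicing in the latter would expose the second role. Its mechanism is unknown, and the tyrosine's own contribution would need another construct.

2. Image cells with comparable nuclear concentrations. For foci too small to assess, use screening versions carrying a fluorescent protein in place of the RNA-binding domains.

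3. Purify the full-length proteins and titrate to 8 micromolar, above the physiological level of about 5. Wild type should condense in the low micromolar range while the phenylalanine mutant stays soluble. Repeat with RNA, as low amounts can restore slight condensation.

4. Match expression cell by cell, which a blot cannot do. Plot skipping-dependent signal divided by constitutive signal against tagged TDP43 abundance. Run wild type, a disordered-domain deletion and an RNA-binding deletion alongside.

5. Assay endogenous targets in stable lines near normal expression. Even his present mutant may keep considerable activity there, despite its performance on CFTR exon 9.

If the phenylalanine mutant rescues, that outweighs the broad mutant's failure. The slide should then say that detectable condensation is not required for these exons in this cell line. Submicroscopic assemblies, small efficiency effects and neuronal functions would remain unresolved.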